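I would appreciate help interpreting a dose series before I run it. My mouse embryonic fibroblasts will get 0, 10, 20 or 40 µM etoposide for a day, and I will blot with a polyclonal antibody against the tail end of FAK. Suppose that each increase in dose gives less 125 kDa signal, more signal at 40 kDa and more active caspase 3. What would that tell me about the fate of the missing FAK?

The standard reading is that caspases converted the missing FAK into the small band, but opposite trends do not show that one protein became the other. In etoposide-treated mouse embryonic fibroblasts, the small band is FRNK. It matches FAK's C-terminus and is synthesized from its own transcript. Active FAK falls even without FRNK, probably through lysosomal degradation, so the small band does not account for your missing protein.

I would establish this in your cultures as follows.

1. Take one effective dose and treat Fak exon 15 knockouts beside wild-type cells, with vehicle controls. This is the key test, because the knockouts have no FAK to cut but can still transcribe Frnk. A band that appears there is not a FAK fragment.
2. Assay FRNK's unique noncoding exon by RT-PCR, expecting induction.
3. To confirm identity, delete the Frnk-specific noncoding region. The band should disappear completely while FAK matches treated wild-type cells.

Plot the two bands as separate dose responses, and leave cleavage-site mapping aside unless the small one turns out to need FAK.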